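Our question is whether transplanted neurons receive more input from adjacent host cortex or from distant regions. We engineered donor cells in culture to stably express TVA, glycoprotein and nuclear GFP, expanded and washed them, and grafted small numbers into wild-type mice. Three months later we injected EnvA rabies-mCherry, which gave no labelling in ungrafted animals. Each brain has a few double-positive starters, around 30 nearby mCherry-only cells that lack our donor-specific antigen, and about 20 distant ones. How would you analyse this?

Most people would divide the nearby host count by the distant count, and that is the right approach here. It becomes misleading when a Cre-dependent helper is injected into the tissue, because neighbours can leak TVA, take up tracer directly and pass for inputs. One then subtracts local counts from survival-matched no-Cre controls. Your receptor gene was introduced into donor cells in culture, so host neurons have no copy to leak. The ungrafted animals also argue against receptor-independent entry.

Fix a boundary for adjacent cortex and apply it to every brain. Count mCherry-positive host cells inside it (L) and in distant regions (D), leaving out all donor cells. Calculate mean L/mean D without subtraction, and bootstrap the mice to obtain an interval. If that interval lies above one, you can report that nearby host cells predominate among the labelled inputs.

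Show each animal's counts and starter number alongside the estimate. Bear in mind that the tracer reaches only some of the connected cells, so these totals are not a full census.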